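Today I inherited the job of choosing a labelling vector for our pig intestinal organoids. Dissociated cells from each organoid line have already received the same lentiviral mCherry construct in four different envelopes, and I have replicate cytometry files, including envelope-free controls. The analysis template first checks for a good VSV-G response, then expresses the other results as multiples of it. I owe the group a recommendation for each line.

What I need from that first check is evidence that the construct can work in these cells. Any envelope can supply it. An organoid line might simply lack a way in for VSV-G, and the template would reject it even with bright wells next door.

I will change the rule to accept reproducible signal above the line's envelope-free background from any stock, leaving completely dark lines undecided. I will also delete the ratio, which rewards poor VSV-G entry, and benchmark each stock against its own performance on one readily transduced line.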